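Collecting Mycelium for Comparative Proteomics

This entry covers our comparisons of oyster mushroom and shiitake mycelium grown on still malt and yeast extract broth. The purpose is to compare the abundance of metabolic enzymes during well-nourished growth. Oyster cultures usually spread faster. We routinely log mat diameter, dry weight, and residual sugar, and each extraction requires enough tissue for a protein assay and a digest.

Most people first wait for a large mat that is still gaining weight. However, weight can increase after free amino acids are exhausted, even with sugar present, so stage these cultures by broth analysis.

1. Pour one broth batch to a constant depth and freeze a sterile sample, because every reading needs the same starting reference.
2. Sample pilot dishes of each fungus from 10% to 80% coverage, calculated as (mat diameter / dish diameter)². Start small, because oomycetes can remove half the amino acids by 20%, and mushroom timing needs its own calibration.
3. Filter, precipitate protein, and run the amino acid analyzer, so that only the free pool counts. Divide by the sterile sample's value.
4. Schedule collection while about half or more remains, pooling mats so that yield never forces a delay. If another nutrient runs out sooner, track that one.
5. Test every harvested dish against a preset window, since inocula vary. A 40–70% window is a plausible, untested default.
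6. Confirm and report similar residual levels, because nutritional differences can masquerade as species differences.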